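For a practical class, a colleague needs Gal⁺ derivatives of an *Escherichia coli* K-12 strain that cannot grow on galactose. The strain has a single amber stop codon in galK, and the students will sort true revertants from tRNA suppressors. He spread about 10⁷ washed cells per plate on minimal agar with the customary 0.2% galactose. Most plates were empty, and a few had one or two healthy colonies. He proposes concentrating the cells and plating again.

A hasty review would blame the sparse plates on too little galactose and send him off to reformulate a sound medium. Substrate becomes the obstacle when a deleted pathway must be replaced by an inefficient substitute. His strain has only an amber codon, so the mutants he wants restore the native galactokinase, for which 0.2% galactose is ample. Low counts are expected for such rare base changes. He should go ahead, plating about 10⁹ washed cells from each of several independent cultures on the same agar, and restreak the colonies.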